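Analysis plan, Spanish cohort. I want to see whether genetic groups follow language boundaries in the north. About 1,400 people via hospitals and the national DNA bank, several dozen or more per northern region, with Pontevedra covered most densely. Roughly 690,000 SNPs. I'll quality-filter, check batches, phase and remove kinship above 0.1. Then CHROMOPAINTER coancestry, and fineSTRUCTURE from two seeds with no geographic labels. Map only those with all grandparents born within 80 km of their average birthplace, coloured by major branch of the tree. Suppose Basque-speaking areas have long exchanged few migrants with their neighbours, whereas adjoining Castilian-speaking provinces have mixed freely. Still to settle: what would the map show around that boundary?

Long isolation causes people within a region to share more recent ancestors, and therefore longer haplotypes, with each other than with their neighbours. CHROMOPAINTER measures that sharing, and 690,000 SNPs are ample for it. Free migration evens it out, while the grandparent filter removes much of the blurring caused by recent moves.

If the map misled despite clean batches and agreement between seeds, the likeliest unseen cause would be sampling density, since both runs use the same people. fineSTRUCTURE detects subtler divisions where it has more samples, so Pontevedra could appear unusually subdivided. To change the answer at the language boundary, however, sampling there would have to be too thin to detect Basque drift. Several dozen people per region should comfortably reveal long isolation, and colouring by major branch collapses most fine splits. Extra Galician clusters would not erase a Basque one, although the order of splits should not be read as a measure of their age.

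Relatives below the 0.1 kinship threshold, such as first cousins, could also form reproducible clusters. They would have to make up much of the Basque sample to mimic a regional group, which is unlikely with hospital and DNA bank recruitment. A few small twigs are the more plausible result.

The map should therefore show a compact, distinct major branch over the Basque-speaking areas, changing over a short distance to a broadly shared colour across the adjoining Castilian-speaking provinces, with little regard for their provincial borders. A few people near the edge may carry the neighbouring colour or show intermediate coancestry, because each receives a single label. Genetic groups would follow this language boundary, reflecting restricted migration, though the map alone would not show that language caused the restriction.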